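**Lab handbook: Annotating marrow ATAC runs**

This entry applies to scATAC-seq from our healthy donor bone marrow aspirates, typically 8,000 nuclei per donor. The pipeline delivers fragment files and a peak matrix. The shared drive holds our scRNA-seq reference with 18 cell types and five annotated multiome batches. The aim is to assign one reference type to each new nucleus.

1. **Convert fragments to gene activity (Z), using gene bodies plus 2 kb upstream.** This matters most. Peaks preserve distal enhancers, but can yield more errors, probably because each nucleus registers so few of them.
2. **Process the multiome ATAC identically.** Coefficients only transfer between matching features with matching normalization.
3. **Fit Y ≈ X_ref B by partial least squares (PLS).** This learns identity from normalized RNA (X) and +1/−1 labels (Y). Start at 18 components and cross-validate.
4. **Rescale X_multiome B into scores S without thresholding.** Continuous values preserve intermediate identities.
5. **Fit S ≈ Z_multiome C by PLS.** The paired nuclei tie accessibility to identity.
6. **Rescale Z_new C and select the largest score.** Rescaling makes the types comparable.
7. **Validate against peaks whenever the protocol changes.** Train through each multiome batch, predict the rest from ATAC, and average the per-type errors over matched categories. The evidence is limited and mainly concerns broad types, so deeper libraries or enhancer-defined states might favour peaks.
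8. **Archive the peak matrix.** Studies of individual regulatory elements require it.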